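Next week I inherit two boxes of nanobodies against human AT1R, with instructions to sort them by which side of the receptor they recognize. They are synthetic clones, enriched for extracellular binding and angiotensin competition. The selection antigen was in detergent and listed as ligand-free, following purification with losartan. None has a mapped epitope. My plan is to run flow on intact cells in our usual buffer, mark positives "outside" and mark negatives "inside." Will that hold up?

Only half of it will. A specific stain on intact cells does mean outside, and those clones need no further test of sidedness. A negative cannot mean inside, because this kind of selection gives outside binders that are invisible until a certain antagonist occupies the receptor.

I therefore owe each negative a comparison of no drug, losartan, two other antagonists and angiotensin II. I won't borrow a losartan analog, since a small chemical change can kill binding. Nor can I assume losartan covers everything, as a clone can need a drug it never met.

For each tube, I will pretreat with 10 µM ligand in 50 µL for 30 minutes at 4 °C, make up to 100 µL with nanobody at 250 nM final, and wait an hour. I will wash and resuspend in 5 µM ligand, gate on expression and compare against drug-matched cells lacking receptor.

If a clone stays blank despite saturating ligands and a working positive control, permeabilized cells are worth trying. For now, my two categories will be "outside" and "unassigned."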